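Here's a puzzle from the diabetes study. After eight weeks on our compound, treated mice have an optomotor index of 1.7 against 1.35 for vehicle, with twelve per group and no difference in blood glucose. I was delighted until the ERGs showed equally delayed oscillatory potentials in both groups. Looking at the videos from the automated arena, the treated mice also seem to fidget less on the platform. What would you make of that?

My first suspicion is that the compound makes the mice easier to score. The index is usually time moving with the grating divided by time moving against it, so fidgeting adds to both and pulls it toward 1. Calmer or mildly sedated mice can score higher with identical vision.

A real benefit is still possible. Oscillatory potentials mainly reflect inner retinal activity, usually measured dark adapted, so they could miss an improvement in cone pathways, ganglion cells or beyond. Matching glucose only argues against better glycemic control.

I'd start with the existing videos, blinded to group. Rescore only quiet periods using one criterion, examine the times with and against the grating separately, and plot each mouse's index against its movement during blank or stationary periods. If both groups fall on one line and the gap vanishes at matched activity, fidgeting probably explains it. An advantage that survives is encouraging.

Next, measure acuity and contrast thresholds, which depend less on response size, and give untreated diabetic mice a single dose alongside an open field test. An index that rises within hours as activity falls suggests a behavioral effect, while a benefit persisting after washout suggests protection. If it remains ambiguous, use pattern ERG or visual evoked potentials. For now, I'd report improved optomotor performance without claiming preserved vision.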